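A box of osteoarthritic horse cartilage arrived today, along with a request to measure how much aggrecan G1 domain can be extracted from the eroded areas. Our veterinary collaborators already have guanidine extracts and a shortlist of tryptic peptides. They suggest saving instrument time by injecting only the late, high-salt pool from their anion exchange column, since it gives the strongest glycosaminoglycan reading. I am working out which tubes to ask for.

That reading tells me where the sugar chains went, but my peptides may have gone elsewhere. In eroded cartilage, proteases cut G1 away from aggrecan's chain-bearing region. The freed domain can remain in the tissue, yet it comes off the column before the late pool. Losing it could easily outweigh an overall proteoglycan enrichment of perhaps threefold, leaving less G1 signal than I started with.

So I want the unfractionated extracts for the actual measurement.

I am borrowing this expectation from limited evidence in human aorta, so I will also request a few matched flow-through, early and late pools. After identical deglycosylation and trypsin digestion, I will inject equal peptide amounts and calculate late pool/extract for each domain. The ratio should approximate the recovered share of that domain divided by the recovered share of total protein. A G1 immunoblot will locate the small fragments.

I must avoid a single aggrecan total. The C-terminal G3 signal may rise as G1 falls, making the column appear to have changed nothing.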